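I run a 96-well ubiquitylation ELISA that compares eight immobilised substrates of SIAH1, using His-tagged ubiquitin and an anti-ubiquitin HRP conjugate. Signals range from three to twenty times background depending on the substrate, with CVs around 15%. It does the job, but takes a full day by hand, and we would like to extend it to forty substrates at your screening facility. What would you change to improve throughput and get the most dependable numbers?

I'd automate the existing ELISA in 384-well plates and measure initial rates, since a single endpoint can make fast and moderate substrates look alike.

1. Before scaling up, switch to untagged ubiquitin, as your antibody doesn't need the tag. A His tag can suppress modification of one substrate while sparing another, which good CVs and a reference substrate won't reveal. This may not happen with SIAH1, so run your eight with both forms at equal concentrations to see whether your existing ranking holds. Keeping the tag would mean checking every new substrate too.
2. Capture substrates through a common tag, ideally a single biotin, because passive coating can hide degrons. Measure loading in parallel wells and aim for similar molar amounts.
3. Use a bulk dispenser and plate washer, with 20 to 25 µl reactions. Prepare plates the day before, and reserve single reagent batches with about 30% extra plus the dispenser's dead volume.
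4. Start with ATP and stop with EDTA in excess over magnesium at, for example, 0, 5, 10 and 20 minutes. Forty substrates in duplicate take 320 wells. Reduce SIAH1 if the strongest signals plateau early.
5. Use the remaining wells for a no-ligase control for each substrate, a reference substrate and no-substrate controls. The last matter because SIAH1 ubiquitylates itself. Ligase bound to substrate can also contribute, so test a stringent wash and probe for retained SIAH1.
6. Pilot the original eight, aiming for CVs near 10% and a Z′ above 0.5 for the reference. Then run all forty on three separate days, sealing plates and varying positions to limit edge effects.

Report slopes relative to the reference, corrected for loading. The antibody cannot distinguish a few long chains from many short ones, so check several high, middle and low scorers by following loss of unmodified substrate on gels, also with untagged ubiquitin.

TR-FRET would remove the washes and is worth developing if you later screen compounds, but for forty substrates, validating the labelled reagents would probably cost more time than it saves.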